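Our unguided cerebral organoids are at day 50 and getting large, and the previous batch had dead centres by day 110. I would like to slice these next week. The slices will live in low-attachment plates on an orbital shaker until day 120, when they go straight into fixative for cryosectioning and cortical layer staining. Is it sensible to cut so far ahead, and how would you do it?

Yes, slice them next week. Cutting ahead causes trouble when slices must later attach to coated glass for outgrowth, because days of floating can leave them unable to stick. Yours go directly from suspension into fixative, so they never need to attach while alive. Early slicing brings oxygen and nutrients closer to the interior and helps preserve the tissue you want to stain.

1. Choose healthy organoids with clear cortical-like regions. Leave a few whole as a reserve and for comparison.
2. Disinfect the vibratome and use sterile tools and solutions, since the cultures have two months still to run.
3. Embed the organoids in 3% low-melt agarose that has cooled to about 37°C, and let it set.
4. Section in ice-cold buffered saline. About 500 µm is a common thickness for long-term suspension culture, as it retains tissue architecture while improving diffusion.
5. Ease away the agarose and move the slices into warm medium with a wide-bore tip. Discard badly torn pieces.
6. Let them recover in the incubator in low-attachment plates, then return them to the shaker. Keep only a few in each well to limit fusion.
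7. Feed on your normal schedule, and more often if the medium yellows quickly.
8. Inspect them weekly. Slices thicken as they grow, so expect to recut them roughly monthly to keep the interior supplied.
9. Around day 85, fix a couple of slices and one whole organoid. Compare their interiors with a nuclear stain and a cell death marker to check that slicing is helping your line.
10. At day 120, fix in 4% paraformaldehyde, wash, and equilibrate in 30% sucrose. Embed, freeze, cryosection and stain for your layer markers.

Record which organoid each slice came from, because slices from one organoid are not independent replicates.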